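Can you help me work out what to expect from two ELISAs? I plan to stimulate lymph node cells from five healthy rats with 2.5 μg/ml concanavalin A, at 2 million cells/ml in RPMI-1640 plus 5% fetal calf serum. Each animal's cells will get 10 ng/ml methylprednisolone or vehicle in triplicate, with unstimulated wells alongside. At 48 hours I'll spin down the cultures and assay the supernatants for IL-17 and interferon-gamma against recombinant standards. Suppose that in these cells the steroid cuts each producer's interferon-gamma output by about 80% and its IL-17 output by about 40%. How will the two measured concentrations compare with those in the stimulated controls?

Let's follow each cytokine from cell to plate reader. We start with equal cell numbers, and concanavalin A activates the T cells. What accumulates is output per producer multiplied by the number of producers over time, so we should ask whether the steroid also changes that number. It can slow proliferation and kill some lymphocytes, but 10 ng/ml is a modest dose, roughly 27 nM, and division only gets going during the second day. We might see somewhat lower values for both cytokines, but IL-17 producers would need to be selectively cut to a third to erase the difference between them.

Once secreted, some cytokine binds receptors and is consumed, or sticks to plastic. Both proteins are reasonably stable in serum-containing medium, and strong stimulation should make these losses small and broadly proportional. Spinning leaves behind only the small cell-associated portion. The ELISAs then read each supernatant against its own standard, so calibration differences cancel in treated-to-control ratios, provided we dilute into range.

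We should therefore expect interferon-gamma at about 20% of the stimulated control and IL-17 at about 60%, possibly a little lower for both, with unstimulated wells near background. The IL-17 to interferon-gamma ratio rises about threefold.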